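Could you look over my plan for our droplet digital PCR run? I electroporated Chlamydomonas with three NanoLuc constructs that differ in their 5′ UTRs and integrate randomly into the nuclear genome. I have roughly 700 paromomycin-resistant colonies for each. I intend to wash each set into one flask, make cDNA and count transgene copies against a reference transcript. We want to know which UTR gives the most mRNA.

Assay individual colonies before washing those plates. Resistant colonies are often mostly non-expressers, with the expressing share ranging from under 5% to about 80%. Scarce transcripts can sink into background, so pools may differ in luminescence yet look alike in mRNA. Counting droplets cannot undo that dilution.

Grow about 160 random colonies per construct for three days in 200 µL TAP each. Subtract the parent's luminescence, divide by chlorophyll fluorescence and record the fraction above background. If most clones of all three constructs express, your plan may suffice.

If few do, expand and retest each construct's best five, mix equal cell numbers and prepare DNase-treated RNA. Divide transgene copies by reference copies, then by the control construct's ratio. Replicate with independent transformations. Report this as a comparison of top expressers, with the fraction expressing and the luminescence of the leftover pooled colonies listed separately.

Evidence for this problem is thin and comes from RT-qPCR, and labs' results vary. Check that your counts clearly exceed parental and no-reverse-transcriptase controls and follow luminescence in the same cultures.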